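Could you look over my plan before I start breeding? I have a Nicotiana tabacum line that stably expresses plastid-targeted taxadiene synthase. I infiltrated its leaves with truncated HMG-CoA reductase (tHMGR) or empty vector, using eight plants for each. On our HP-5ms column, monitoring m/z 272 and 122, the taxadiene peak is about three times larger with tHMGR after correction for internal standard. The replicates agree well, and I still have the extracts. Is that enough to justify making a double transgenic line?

A larger peak can arise either from more taxadiene or from a host compound that the booster raises. In the related Nicotiana benthamiana, HMGR, and especially tHMGR, raises a compound that elutes about 0.1 minute before taxadiene on HP-5ms and shares m/z 272, 257, 122 and 107. It can mimic a severalfold gain. Your replicates, internal standard and empty vector would all miss it, because the treatment creates it. I cannot say whether your tobacco does the same, so test that before breeding.

1. Infiltrate wild-type tobacco with tHMGR. This is the crucial control, since your line always carries the synthase. Alongside it, run wild type with empty vector and your line with each treatment. A peak that rises without the synthase is not your product.
2. Acquire full scans over m/z 30–300 for these samples and your saved extracts.
3. Overlay 272 and 122 with 218, 203, 175 and 147, which distinguish the known interferent. Compare spectra across the peak, especially its leading edge, with a taxadiene reference and the wild-type tHMGR extract. Tobacco could make a different compound, so inspect the whole spectrum.
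4. If there are two compounds, mix synthase-only and tHMGR-only extracts, and change the oven program or column until the mixture resolves. Then integrate only taxadiene.
5. If they stay merged, report the effect as undetermined. Subtracting the tHMGR-only area would assume that the synthase leaves the host compound unchanged.
6. Accept the gain only if the resolved peak grows, matches taxadiene's full spectrum and is absent without the synthase.

The biology also calls for caution. Your synthase draws mainly on the plastid MEP pathway, whereas tHMGR feeds the cytosolic mevalonate pathway. Some exchange is possible, but exclude interference first. If the gain disappears, try DXS and geranylgeranyl diphosphate synthase before choosing what to breed in.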